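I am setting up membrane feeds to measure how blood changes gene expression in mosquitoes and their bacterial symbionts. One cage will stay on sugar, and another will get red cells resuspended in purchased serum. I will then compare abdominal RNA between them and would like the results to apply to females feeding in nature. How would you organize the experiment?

First check whether the supplier heat-inactivated that serum. Heating disables components that remain active in the gut, and it can change host expression and conceal symbiont responses. Start with unheated serum, treat half of each donor's supply at 56°C for 30 minutes, and mix each half 1:1 with identical washed cells. Feed both beside sugar controls, with replicate pools. Use unheated versus sugar to approximate natural feeding, and compare the two blood meals to measure heating's effect, which is poorly known for most systems. With heated serum alone, restrict your conclusion to that diet.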